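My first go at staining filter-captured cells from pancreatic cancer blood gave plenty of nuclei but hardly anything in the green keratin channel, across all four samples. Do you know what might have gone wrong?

My best bet is a staining problem, but you can't tell without a positive control. Most of those nuclei will be leukocytes, and pancreatic cancer often yields few or no tumour cells per tube, so four nearly blank filters could be a true result.

The quickest test is to stain a keratin-rich line such as BxPC-3 or MCF-7 both on a slide and after spiking a few hundred cells into donor blood and filtering. If both are dark, suspect staining or imaging. If only the filter fails, look at capture and processing. If both are bright, your patient result may be real, but check that you can also see a keratin-low line such as MDA-MB-231.

I'd consider the causes in this order:

1. The antibody may not be getting in, since keratin is intracellular and DAPI enters regardless. Fix in 4% formaldehyde for 10 to 15 minutes, then permeabilise with 0.2% Triton X-100 for 10 minutes.
2. The antibody may be too dilute or unsuitable. Use a cocktail covering keratins 7, 8, 18 and 19, try 1:50 to 1:200 for an hour or overnight at 4°C, and check that any secondary matches. Keep the filter submerged, as small volumes drain through.
3. The membrane may be hiding a weak signal, because many filters glow green. Mount it flat, cells towards the coverslip, in antifade, and set exposure on the control. If background is high, move keratin to Alexa 555 or 647.
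4. Tumour cells may be lost or keratin-poor. Filter within about four hours for EDTA blood, use gentle pressure, and prelabel your spike with a tracker dye to distinguish lost cells from unstained ones. Directly labelled cocktails can be too dim for keratin-poor cells, so if only the low line is faint, amplify with unlabelled primaries and a bright, subclass-specific secondary.

Add CD45 in a separate channel, both to identify leukocytes and to show that antibody staining works on the filter. Pick one that your secondary won't bind, such as IgG2a CD45 with an anti-IgG1 secondary. Keep your four filters dark at 4°C, since you can often soak off a non-hardening mount and restain once the control works. If they're still negative, try a larger blood volume from an untreated metastatic patient.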